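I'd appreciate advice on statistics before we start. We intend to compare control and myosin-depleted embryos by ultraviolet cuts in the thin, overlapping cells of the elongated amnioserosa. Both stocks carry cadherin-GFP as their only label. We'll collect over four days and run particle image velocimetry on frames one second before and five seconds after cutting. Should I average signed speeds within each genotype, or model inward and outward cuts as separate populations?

Both analyses assume that every shot delivers the same injury, yet you will see only the intended target. Where unrecorded collateral damage can accompany a different response, an average is biased and a mixture model may simply sort the accidents from the clean trials.

In this tissue, nuclei frequently lie under junctions. Cuts generally move inward, while the occasional outward movement correlates with hitting a nucleus, by a mechanism that hasn't been established. Averaging would therefore understate compression, and splitting could invent a class of tensed junctions. If depletion changes cell shape, the genotypes might also differ in how often you hit nuclei, which would pass for a difference in mechanics.

The fix belongs at the microscope. Put histone-RFP into both stocks. Immediately before each cut, collect a stack from the junctions through the nuclei, and choose a site clear of them all, with a margin based on pilot damage. Record the nuclei again afterwards, and have someone score hits without seeing the movement.

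Then compare speeds and inward fractions per embryo among the spared cuts, reporting hits separately for each genotype. Don't drop cuts merely because they move outward. Tabulate direction against hits, and entertain a tensed population only if outward cases remain when nuclei are undamaged.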